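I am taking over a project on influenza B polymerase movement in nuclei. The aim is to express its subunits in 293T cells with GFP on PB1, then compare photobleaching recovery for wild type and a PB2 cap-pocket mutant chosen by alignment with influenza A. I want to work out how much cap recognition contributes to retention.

An alignment suggests where the pocket is, but can't tell me what else a substitution disturbs. Influenza A gives me reason to look. In one strain, and possibly others, PB2-F363A makes normal trimers in 293T cells that move roughly four times faster and have lost most RNA polymerase II association. I don't know whether influenza B behaves that way.

My first job is therefore a tagged-PB1 purification at 42 h from mock, wild-type and mutant transfections. I'll probe PB2 for assembly and serine-5-phosphorylated RNA polymerase II for the host contact. If either drops, I can't credit faster recovery to cap recognition.

I also need evidence that the intended defect is there. Influenza A F404A is described as unable to bind caps, yet there is a background where its cap-dependent reporter output is intact. I'll compare direct cap binding and minigenome expression with wild-type influenza B polymerase.

If both activities are lost and both partners remain, I'll start bleaching. Otherwise, I'll choose an independent substitution.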